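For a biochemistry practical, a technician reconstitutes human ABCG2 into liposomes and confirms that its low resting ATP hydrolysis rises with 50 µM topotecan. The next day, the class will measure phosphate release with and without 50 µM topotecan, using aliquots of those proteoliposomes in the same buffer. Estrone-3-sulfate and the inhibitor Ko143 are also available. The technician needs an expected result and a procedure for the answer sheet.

**Question 1. Can the technician use her own result to predict what the class will see?**

Yes. Such a prediction becomes unsafe when the transporter is moved into a different membrane system. In nanodiscs, for example, empty ABCG2 cycles so quickly that loading it with topotecan lowers the overall rate. Here the students will use the same proteoliposomes, drug concentration and buffer as she did. Nothing has been changed that would accelerate the empty cycle, so the answer sheet should predict stimulation.

**Question 2. How should the students measure the effect?**

They should follow the ordinary procedure.

1. Prepare replicate tubes containing solvent alone, 50 µM topotecan, 50 µM estrone-3-sulfate or an inhibitory concentration of Ko143. Keep the protein and solvent amounts equal throughout.
2. Warm the tubes to 37 °C in assay buffer containing 10 mM MgCl₂, and start the reactions with 2 mM ATP.
3. Stop samples at several times and read their phosphate content against a standard curve.
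4. Fit the linear part of each time course and subtract the slope of a protein-free blank.
5. Divide by the amount of protein to obtain specific activity.
6. Calculate fold stimulation as the rate with drug divided by the rate with solvent alone, and report both rates beside the ratio.

**Question 3. How should the results be marked?**

A ratio above one is the expected answer for both topotecan and estrone-3-sulfate, while Ko143 should leave little activity. The usual explanation is correct: in these liposomes, transporters carrying substrate cycle faster than empty ones. A group that sees no stimulation should check its drug dilution, its pipetting and the handling of its aliquot, and then repeat the assay. There is no reason to add a second membrane system, because the exercise asks only how this preparation responds to a known substrate.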